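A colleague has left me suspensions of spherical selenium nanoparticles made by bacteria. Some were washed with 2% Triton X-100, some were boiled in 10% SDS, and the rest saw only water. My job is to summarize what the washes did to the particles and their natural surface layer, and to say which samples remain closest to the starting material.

I cannot rank these by detergent harshness. Triton spares more of the lipid-rich layer but may leave worse aggregates. Nor can I count on SDS, which inexplicably gives steady diameters or stepwise growth as the layer goes, even within a strain.

I will make two separate comparisons with the water samples. One covers bound lipid, protein and carbohydrate per dry milligram. The other covers diameter and polydispersity, backed by electron microscopy. Published findings are mixed, so I will check which pattern these tubes follow before writing anything.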